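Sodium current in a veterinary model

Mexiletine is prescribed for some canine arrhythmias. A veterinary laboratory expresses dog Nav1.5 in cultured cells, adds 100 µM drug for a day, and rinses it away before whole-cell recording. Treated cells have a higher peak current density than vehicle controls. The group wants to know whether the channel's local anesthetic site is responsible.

Such gains probably arise when drug binds channels in transit and helps them reach the surface. In human Nav1.5, enhancement needs Y1767 but survives mutation of F1760, the classic blocking residue, so testing F1760A alone could wrongly exclude the site. Align the dog and human proteins and make the Y1767A equivalent first. Split mutant and wild-type transfections between drug and vehicle for 24 hours, wash, and compare treated/vehicle current densities. A ratio dropping to about one in the mutant supports involvement. Evidence across species is thin, so add the F1760A equivalent when possible.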